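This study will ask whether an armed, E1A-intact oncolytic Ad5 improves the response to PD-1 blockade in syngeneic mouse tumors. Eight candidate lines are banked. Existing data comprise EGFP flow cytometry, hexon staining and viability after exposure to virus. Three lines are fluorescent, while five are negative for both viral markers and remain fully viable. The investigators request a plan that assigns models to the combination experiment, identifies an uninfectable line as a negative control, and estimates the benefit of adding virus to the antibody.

Mouse tumor cells with no reporter signal, hexon or killing can still express E1A, upregulate MHC I and CD80, and respond to virus in vivo. Infection can stop after its early phase. Assigning models from the existing data could therefore exclude useful tumors and make a responsive one the negative control.

**Model assignment will depend on E1A.** All eight lines and a permissive human control will receive 0, 10, 100 and 1,000 PFU per cell. Western blots at 24 and 48 hours will be compared with an immediately washed sample. RT-qPCR, including a no-reverse-transcriptase reaction, will resolve equivocal bands. Any line with new E1A is eligible. A line may serve as the negative control only if E1A is undetectable at the maximum dose in a run with a working positive control. If none qualifies, that control will be omitted.

**Other readouts will define each model's scope.** EGFP, payload, hexon and viability will be recorded through day four. Conclusions about payload activity or oncolysis will be restricted to lines that support them.

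**Surface markers will be analyzed without EGFP gating.** Live cells will be stained for MHC I and CD80 at about 100 PFU per cell while E1A is detectable. In each of three independent experiments, fold change will equal (treated median − background) / (mock median − background).

**Efficacy will be confirmed before combination testing.** Immunocompetent mice will receive vehicle, live armed virus, UV-inactivated virus or unarmed vector, starting with five intratumoral doses of 7.5 × 10^8 PFU. CD8 depletion will assess immune dependence. This stage is necessary because the rationale derives from one line and backbone, and E1A is not a proven cause of immunity.

**Combination benefit will be estimated within each model.** Mice will be randomized to control, virus, antibody or both. The primary contrast will be the difference in log tumor volume slope between combination and antibody alone, reported with a 95% confidence interval.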